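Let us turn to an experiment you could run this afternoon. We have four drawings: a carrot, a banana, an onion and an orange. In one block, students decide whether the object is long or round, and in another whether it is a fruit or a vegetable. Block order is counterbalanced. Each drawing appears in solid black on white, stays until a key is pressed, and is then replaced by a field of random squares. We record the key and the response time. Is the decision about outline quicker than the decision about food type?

Those random squares may remind you of a difficulty with masked pictures. If a mask wipes out the thin objects more often than the fat ones, a student who sees nothing can press "long" and beat chance. That trick is useless for fruit versus vegetable, so we get an apparent advantage for outline. In that kind of experiment, we would first have to make each drawing equally detectable.

But look at when our squares arrive. They come after the key press. The drawing is in plain view for the whole decision, so nobody ever has to answer about a picture they did not see. There is no need for a detection pilot here.

We therefore do the ordinary thing. Take each student's median time for correct responses in each block, subtract one from the other, and estimate the mean difference with a confidence interval. Look at the error rates too, in case speed was bought with carelessness. That tells us which decision is quicker for these four drawings.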